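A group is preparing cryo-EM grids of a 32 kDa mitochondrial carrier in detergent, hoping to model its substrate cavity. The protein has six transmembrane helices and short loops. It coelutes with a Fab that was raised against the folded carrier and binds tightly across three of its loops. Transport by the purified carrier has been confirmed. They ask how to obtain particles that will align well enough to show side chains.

Each noisy image is oriented by its strongest features, so the average preserves only what stays fixed relative to them. A small carrier therefore needs added mass that is rigidly attached. Without a binder, that mass often comes from a BRIL fusion, which can bend, and grafting a relative's nanobody epitope becomes worthwhile. Here a Fab already grips the native fold across several loops, so there is no fusion junction to flex. Freeze the existing complex, refine it normally, and judge resolution in the carrier's helices.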